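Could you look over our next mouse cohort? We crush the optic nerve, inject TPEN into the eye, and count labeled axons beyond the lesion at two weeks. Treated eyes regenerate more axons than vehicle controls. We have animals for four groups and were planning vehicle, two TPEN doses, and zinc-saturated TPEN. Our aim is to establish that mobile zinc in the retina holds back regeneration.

Make your groups vehicle, TPEN, PSP-2, and PSP-2 loaded 1:1 with Cu(I), after piloting tolerability. PSP-2 enters cells and selectively binds Cu(I).

In oxygenated tissue, assume TPEN also extracts tightly held Cu(I) by locking it up as Cu(II). Saturating it with zinc prevents both metals' removal, so that group cannot identify either.

Regeneration with PSP-2 that disappears on copper loading implicates copper, without excluding zinc. If only TPEN helps despite confirmed retinal copper depletion by PSP-2, pursue zinc through imaging or transporter manipulation, keeping manganese and iron in mind.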